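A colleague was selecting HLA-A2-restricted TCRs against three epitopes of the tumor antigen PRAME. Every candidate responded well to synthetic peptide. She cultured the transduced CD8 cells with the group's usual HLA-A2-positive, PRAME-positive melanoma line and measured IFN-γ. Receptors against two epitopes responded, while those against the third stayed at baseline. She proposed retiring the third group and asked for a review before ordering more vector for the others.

The third group should stay for now, because nothing shows that this melanoma line displays enough of its epitope. Receptors of modest avidity may overlook a low expresser yet kill cells with more antigen, and presentation can also depend on cell background. Responses to the other epitopes cannot settle this. Neither can adding peptide, which skips processing.

The most important change is the target panel. She should keep the melanoma line, add a version overexpressing full-length PRAME, and express the same construct in an unrelated HLA-A2-positive background. The antigen must contain all three epitopes exactly, and each background needs a PRAME-negative counterpart, made by knockout if necessary.

She should then plate effector-to-target ratios from 1:1 to 1:50, counting only TCR-positive cells, and measure both IFN-γ and target survival. Three days is a starting point to adjust for these lines.

Next, she should judge every target epitope by epitope. A target becomes informative once any receptor against that epitope responds to it and spares its negative counterpart. Only failure on such a target justifies rejection for nonrecognition. Reactivity toward PRAME-negative cells also disqualifies a receptor. If the whole group remains silent, she should try both higher expression and another background, leaving its status unresolved meanwhile.

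Survivors should be ranked within each epitope. Testing purified, transduced CD4 cells reveals coreceptor independence when CD8 peptide curves overlap. Function should decide, since multimer staining can flatter or undersell a receptor. Finalists then need confirmation on tumor cells with native PRAME expression, although no line proves presentation in patients.

This caution comes from sparse evidence on one hepatitis B epitope, and its cause is unsettled. She can examine it for PRAME by varying expression within one line, then comparing both backgrounds with the same construct at similar antigen and HLA levels.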